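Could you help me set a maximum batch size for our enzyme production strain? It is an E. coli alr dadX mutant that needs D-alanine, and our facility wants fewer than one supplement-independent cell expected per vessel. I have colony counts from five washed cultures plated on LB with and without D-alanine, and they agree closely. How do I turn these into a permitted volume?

The volume must stay below 1/(f × d), where f is escape frequency and d is cells per mL at harvest. However, LB alone could make that limit roughly ten times too generous. Escapees with weak walls probably burst on it, and they would do so in every replicate.

Measure f again on LB and osmoprotective agar together. For the latter, autoclave 75 g/L brain-heart infusion with 20 g/L agar, then add an equal volume of separately autoclaved 200 g/L sucrose with 10 mM magnesium sulfate. Spread each washed culture on both media, with and without 200 µg/mL D-alanine. Incubate at 37°C until counts stop rising, and restreak candidates on the selective medium they came from.

Divide confirmed escapees by viable cells plated for each medium, and size the batch using the higher frequency, allowing for its confidence interval. If nothing grows, use three divided by cells plated as the 95% upper bound. Do not simply multiply your existing frequency by ten, because that rough figure rests on only a few strains.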